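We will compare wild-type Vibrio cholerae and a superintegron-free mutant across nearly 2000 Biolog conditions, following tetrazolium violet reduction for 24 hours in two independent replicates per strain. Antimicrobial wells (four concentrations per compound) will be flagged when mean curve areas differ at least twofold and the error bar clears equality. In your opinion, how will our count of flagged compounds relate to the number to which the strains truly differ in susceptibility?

I first ask how many real differences there are to find. Most superintegron cassettes lie far from the promoter and are weakly expressed or silent, so I expect deletion to change few susceptibilities.

Against that, roughly a thousand wells test a couple of hundred inhibitors, giving each compound four chances to be flagged. Twofold sounds strict, but near an inhibitory threshold, small differences in inoculum or lag can decide whether colour develops at all. Ratios between nearly blank wells are also unstable, and two replicates give an unreliable error bar. If roughly 1% of wells misfire, I get about ten false compounds, easily outnumbering the real ones.

I also wonder about the dye, which reports respiration, so a metabolic difference could resemble altered susceptibility. Four concentrations could miss a small real shift too, but with few true differences, those misses are unlikely to offset the false flags.

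I therefore expect your count to overstate the true number, which may be near zero, with most flags failing confirmation. I would prioritise compounds showing consistent shifts at adjacent concentrations, and count only those confirmed by growth-based MICs or finer dose-response curves from independent cultures.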